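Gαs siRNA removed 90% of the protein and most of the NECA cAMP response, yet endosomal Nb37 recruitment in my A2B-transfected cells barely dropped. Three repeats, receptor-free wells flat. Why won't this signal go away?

Most of that signal probably comes from Gq/11. Nb37 also responds to Gq/11 activation, and with overexpressed A2B in HEK293 cells this can account for most of the endosomal response. That fits your result, because amplified cAMP should usually withstand a Gαs knockdown better than recruitment does, and you see the reverse. Flat receptor-free wells show that the response needs transfected A2B, but not that it needs Gs.

Pretreat control and knockdown cells with the Gq/11 inhibitor YM-254890 at 1 µM, or matched DMSO, for 30 minutes and keep it present throughout the read. Give each pretreatment its own vehicle wells. I'd expect most of the signal to go and the remainder to be sensitive to your siRNA. If so, report that remainder as the Gs component, treating it as an estimate because the pathways can interact.

If the inhibitor does little, enough Gαs may remain in the cells you actually measure. The blot averages the whole culture, and cAMP may too, particularly in HEK293 cells with their endogenous A2B. Recruitment comes only from transfected cells, where abundant receptor and limiting Nb37 could keep the signal near its ceiling with little Gαs. This is more likely if cAMP was measured without transfected receptor. Also check that your sensor mix doesn't include a Gαs plasmid.

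The cleanest test of that is to repeat the assay in Gαs/Gαolf knockout cells, with and without Gαs added back, at matched receptor expression. If recruitment disappears and is rescued, the knockdown was insufficient, and you can use the knockout as your control from now on. If it persists, that component is independent of Gs.

On the same plate, include an irrelevant nanobody with the same tag and expression. If it responds, you have a readout artifact, so try another endosomal marker or subtract that control. If only Nb37 responds, try 100 ng/mL pertussis toxin overnight to test Gi/o.

While you obtain knockout cells, repeat the siRNA with five to ten times less receptor DNA and a full NECA curve, since saturating agonist can hide a rightward shift. A cotransfected cAMP sensor will let you measure the same population in both assays. If you confirm endosomal Gs activation with KB1691, include YM-254890 there too, since it also responds to Gq/11.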